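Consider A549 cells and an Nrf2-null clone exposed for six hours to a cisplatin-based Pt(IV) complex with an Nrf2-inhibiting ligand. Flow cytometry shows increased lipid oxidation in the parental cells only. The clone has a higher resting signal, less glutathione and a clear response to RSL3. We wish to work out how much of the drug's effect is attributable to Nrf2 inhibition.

Measure uptake and release in both genotypes before attributing anything. The need follows from how the signal is produced.

The complex enters the cell, is reduced, and only then acts. Let U be the amount taken up, f the fraction activated, S the response per unit of released drug, and B the baseline. In a simple linear approximation,

Signal − B = U × f × S.

Taking knockout-to-parental ratios gives

Response ratio = U ratio × f ratio × S ratio.

Target dependence concerns S, so the obvious reading assumes that the first two ratios equal one. Yet Nrf2 loss can lower SLC7A11 and cystine import, which may lower f while also raising B. RSL3 shows merely that the signal can climb higher. Each unknown therefore needs its own measurement.

1. Obtain U from total cellular platinum.
2. Estimate f by calibrated LC-MS as released ligand/(released ligand + intact prodrug), or use DNA-bound/total platinum as an index. Take several times, since f may catch up.
3. Bypass f. Alongside vehicle and prodrug, give each genotype matched doses of cisplatin, ligand and their mixture. Ligand-free Pt(IV) still depends on reduction. If cisplatin works where the prodrug fails, suspect U or f. A ligand that suppresses Nrf2 targets without causing oxidation is a possible sensitizer.
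4. Report B, fold changes, absolute glutathione and its depletion, 1 − treated/vehicle. Glutathione cannot stand in for f, because reduction can depend on protein cysteines.
5. Probe S without starving activation by overexpressing Nrf2. A diminished response that survives suggests partial dependence.

Similar U with lower f means impaired activation. Similar U and f, given headroom, leave S and support target dependence. Without them, we know only that the clone did not respond.

Evidence on what governs f varies between laboratories. Test your complex by measuring U and f in parental cells depleted of glutathione with buthionine sulfoximine.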